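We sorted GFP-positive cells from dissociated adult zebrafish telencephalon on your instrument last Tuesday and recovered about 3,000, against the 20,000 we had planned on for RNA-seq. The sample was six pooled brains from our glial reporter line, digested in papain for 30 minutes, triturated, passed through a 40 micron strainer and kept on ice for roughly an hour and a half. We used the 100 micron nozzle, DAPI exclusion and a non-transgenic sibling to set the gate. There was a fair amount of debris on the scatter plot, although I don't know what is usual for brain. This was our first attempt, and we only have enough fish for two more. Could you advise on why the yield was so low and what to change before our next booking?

The likeliest cause is loss during dissociation, since radial glia have long processes and shear easily. Debris is normal for adult brain, but Tuesday's files and sort report should help: few intact cells or many DAPI-positive ones implicate the preparation, plentiful live cells with few GFP-positive suggest the reporter or gate, and many aborts suggest debris interference.

For the next run, I would change the following:

- Mince the tissue, use freshly activated papain with DNase, and triturate gently with a fire-polished pipette. Visible pieces on the strainer mean digestion was incomplete.
- Coat tubes and tips with BSA, rinse the strainer, and spin at about 300 g for five minutes.
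- Aim to sort within 30 minutes of finishing.
- Add a cell-permeant DNA dye such as DRAQ5 to distinguish cells from debris, and back-gate on GFP to check that the scatter gate includes your glia.
- For bulk RNA-seq, collect directly into lysis buffer.

Before using more reporter fish, practise on non-transgenic ones, counting live cells before and after straining and spinning. Multiplying that yield by Tuesday's GFP-positive fraction, and allowing for losing up to half in sorting, will show whether 20,000 is realistic. If it isn't, 3,000 good cells are ample for a low-input bulk library, so keep Tuesday's sample if you froze it.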